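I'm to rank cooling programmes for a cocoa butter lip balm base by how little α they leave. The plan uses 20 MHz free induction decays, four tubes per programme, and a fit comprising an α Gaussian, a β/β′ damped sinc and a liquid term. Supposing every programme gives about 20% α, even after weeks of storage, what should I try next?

Before trying more programmes, I notice that every result would rest on the same imposed shapes. A fit cannot object to its assumptions, so it moves whichever numbers it can. When plant virologists wrongly assume that two reporter colours are equally common, the shortage of two-coloured cells gets read as fewer founding genomes.

My equivalent assumption is that one sinc captures β/β′. It probably doesn't, and the Gaussian would gather the surplus. I could discard perfectly good programmes.

One function per phase can yield that much α in butter containing none, so I'll change the measurement. Fitted α times of 8–10 µs would strengthen my suspicion. I'll acquire 100 µs of decay plus CPMG echoes, then fit non-negative distributions: α limited to 11–13 µs, β/β′ as multiple sincs plus 17–45 µs exponentials, semisolid from 50 µs to 2 ms, and liquid thereafter. If the α was spurious, it should fall to a few percent, and diffraction should show none.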